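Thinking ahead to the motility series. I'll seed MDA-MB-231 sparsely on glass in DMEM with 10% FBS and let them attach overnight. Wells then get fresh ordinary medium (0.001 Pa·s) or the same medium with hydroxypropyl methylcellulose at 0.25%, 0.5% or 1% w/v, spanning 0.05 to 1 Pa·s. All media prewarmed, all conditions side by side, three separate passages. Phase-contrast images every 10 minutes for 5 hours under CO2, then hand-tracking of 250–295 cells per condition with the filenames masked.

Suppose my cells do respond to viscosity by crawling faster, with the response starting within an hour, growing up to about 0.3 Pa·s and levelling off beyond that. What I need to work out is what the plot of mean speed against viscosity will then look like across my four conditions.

Hand-tracking measures the displacement of cell centres between frames, so passive motion or positioning error could mimic crawling. These cells attach before the medium is thickened, however, so slow settling and floating are not concerns. Viscosity could change how spread they look, but a centring error of roughly a micrometre is modest beside typical steps of several micrometres. Without a biological response, the plot would be nearly flat.

Direct drag could in principle hide an increase. Even at 1 Pa·s, though, it is roughly piconewtons at crawling speeds, against nanonewtons of traction, and is therefore negligible.

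The onset delay occupies at most one of the five hours. It could trim the measured increase by up to about a fifth, but would not change the curve's shape.

The plot should therefore rise and then level off. Speed will be lowest at 0.001 Pa·s, higher at 0.25% (0.05 Pa·s), near its maximum at 0.5% (roughly 0.2–0.3 Pa·s by interpolation), and similar or slightly higher at 1% (1 Pa·s). A logarithmic viscosity axis will separate the points best, although four conditions will locate the bend only approximately.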